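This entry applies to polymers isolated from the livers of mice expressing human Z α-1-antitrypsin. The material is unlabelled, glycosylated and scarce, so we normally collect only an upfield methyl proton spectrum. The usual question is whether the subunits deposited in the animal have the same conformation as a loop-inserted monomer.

1. Start with monomer matched in variant and glycosylation, so that neither confounds the comparison.
2. **Cleave it with chymotrypsin, despite the poor yield.** Cutting at P1–P1′ supplies the whole inserted strand. Glu-C wastes less, but its strand lacks four residues, which displaces methyl signals at the base of sheet A by as much as 0.3 ppm. You would wrongly attribute those differences to the liver polymer.
3. After a pilot to check activity, incubate about 1 mol of bovine enzyme per 1.5 mol of antitrypsin overnight at 37 °C. So much enzyme is needed because it becomes trapped in covalent complex.
4. Add serine protease inhibitors to prevent further cutting.
5. Remove complex and uncut protein by anion exchange (20 mM Tris, pH 8.0, 0–1 M NaCl), checking by SDS-PAGE, because both would add signals.
6. Compare valines 145, 173, 311 and 321 at identical buffer and temperature, since conditions also move peaks.
7. Word conclusions cautiously, as tissue evidence rests on few peaks. A parallel Glu-C sample reveals which ones respond to strand length.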